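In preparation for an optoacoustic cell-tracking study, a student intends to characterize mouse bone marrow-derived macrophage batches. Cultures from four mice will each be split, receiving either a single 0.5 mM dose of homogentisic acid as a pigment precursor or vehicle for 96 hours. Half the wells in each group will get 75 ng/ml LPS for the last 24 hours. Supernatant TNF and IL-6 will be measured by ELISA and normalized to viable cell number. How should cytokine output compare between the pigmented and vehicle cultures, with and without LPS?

If this comparison gave a wrong answer despite tidy controls, the likeliest hidden step would be the viable cell number. Homogentisic acid is a reducing agent and its pigment absorbs broadly, so a tetrazolium or resazurin assay could overestimate the treated cells, making normal cytokine output look suppressed. Vehicle wells would not reveal this. However, no such assay is specified, and direct counting with dye exclusion largely avoids the problem. Interference in the ELISA is less likely, because dilution and washing remove the colour before development.

The other candidate is a real change in the macrophages. Oxidizing homogentisic acid produces a quinone and peroxide, which could stress cells or alter LPS signalling. To change the answer, that stress would have to induce cytokines by itself or appreciably shift a very strong response. A single dose oxidizes progressively in the medium, macrophages handle peroxide well, and LPS arrives 72 hours later, when much of the reactive material should have become comparatively inert polymer. The inflammation of alkaptonuria follows years of deposition and is a poor guide to this exposure. A large effect is therefore unlikely, and the four conditions would expose one rather than conceal it.

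Pigmented and vehicle cultures should give similar output per viable cell. Without LPS, TNF and IL-6 should be low or near the detection limit in both. With LPS, both should rise by orders of magnitude to comparable levels. That result would support labelling that preserves these two cytokine responses, and the plan can proceed as described.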